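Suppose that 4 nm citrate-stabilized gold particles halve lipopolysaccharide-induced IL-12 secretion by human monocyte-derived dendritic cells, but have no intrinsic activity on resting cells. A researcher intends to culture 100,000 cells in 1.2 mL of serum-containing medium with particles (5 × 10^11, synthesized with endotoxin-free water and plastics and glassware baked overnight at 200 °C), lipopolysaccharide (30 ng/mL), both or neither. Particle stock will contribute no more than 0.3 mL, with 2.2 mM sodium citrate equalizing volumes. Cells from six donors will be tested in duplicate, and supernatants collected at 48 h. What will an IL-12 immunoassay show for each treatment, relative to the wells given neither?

Let's start with how much gold we have. A 4 nm sphere weighs roughly 6.5 × 10^-19 g, so each well receives about 0.3 µg, with about 0.25 cm² of surface. That is five million particles per cell, but too little gold to make toxicity or optical interference in a washed immunoassay likely.

Could that surface soak up the stimulus or the cytokine? We have 36 ng of lipopolysaccharide, roughly 2 × 10^12 molecules, or about four per particle, so bare gold could conceivably matter. However, assuming about 10% serum, we also have several milligrams of protein competing for a surface that holds roughly 0.1 µg. Protein coats the particles within seconds to minutes, whereas IL-12 takes hours to appear. Provided particles and lipopolysaccharide meet in complete medium, substantial depletion of either molecule is unlikely.

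Next we check the vehicle. Adding 0.3 mL gives about 0.55 mM citrate against roughly 1 mM combined calcium and magnesium in an RPMI-type medium, and lowers osmolarity by nearly a quarter. That could shift absolute secretion, but some divalent ions remain free and every well gets the same treatment. It would have to nearly abolish the response to spoil our comparison, which is unlikely.

Finally, does anything run out? Our 100,000 largely nondividing cells will not exhaust 1.2 mL in two days. Most IL-12 is released during the first day and remains measurable at 48 hours, so the inhibited wells should not catch up later.

We therefore expect particles alone to match the wells given neither, at or near the detection limit. Lipopolysaccharide alone should raise IL-12 well above that baseline, by an amount that varies widely between donors and is much greater for p40 than p70. Both together should give about half of each donor's lipopolysaccharide-only value, still above the untreated wells.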